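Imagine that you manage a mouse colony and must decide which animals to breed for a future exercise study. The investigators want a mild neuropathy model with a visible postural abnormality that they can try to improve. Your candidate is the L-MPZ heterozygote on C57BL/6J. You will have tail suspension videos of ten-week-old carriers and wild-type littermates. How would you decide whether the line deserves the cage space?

Most of you would score clasping for half a minute, and you would probably reject the line. These carriers have slowed conduction and abnormal myelin, yet they tend to hold their legs apart for a minute or two. Then the legs gradually close, while most wild types stay spread through six minutes. Your breeding decision depends on when you stop the camera.

So obtain ethical approval and film six minutes without a break, taking down any distressed mouse. Choose your anatomical landmarks and frame sampling ahead of time, and hide the genotypes from the scorer. Measure the angle between the hindlimbs at one to two minutes and again at four to five. That second angle is your primary outcome. Compare groups in each window, because we have no established boundary between a normal and an abnormal individual.

Is this sure to work? No. It is workable, but its advantage over brief scoring has not been established side by side. The windows also come from this one model, age and background, and may shift if your investigators use older mice.

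You can check with your own footage. Score clasping and angle during the first thirty seconds. Should the groups separate only later, keep the long protocol. Should they separate clearly at once, use that early measure. Should they never separate, call the posture test negative, remembering that neuropathy may still be there.

That tells you when to look, but it cannot tell you why the legs close. Mild motor impairment is the likeliest reading. However, suspended mice also stop moving, and carriers could be hanging more passively. Follow a late difference with motor nerve conduction and the rotarod, using three trials of five minutes at twenty rpm. Deficits add weight to the motor account without disposing of the alternative.

Keep the breeders until you have the late angles, and take the line forward if those angles differ and the motor tests agree.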